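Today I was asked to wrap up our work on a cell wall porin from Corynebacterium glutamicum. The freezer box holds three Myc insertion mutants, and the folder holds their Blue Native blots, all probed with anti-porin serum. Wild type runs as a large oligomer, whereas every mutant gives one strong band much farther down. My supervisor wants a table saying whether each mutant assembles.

Most people would enter "no" three times, trusting the serum because the lower bands are strong. But those bands only tell me it recognizes the small form. Altered or covered epitopes could leave the oligomer unseen. I will divide each extract between native blots for serum and anti-Myc, titrating both. Since Myc might also go undetected, I will check bilayer conductance and uptake in cells. Any specific full-size band earns "some assembly." Only smaller forms with both probes, plus a matching functional change, earns "assembly or stability impaired." Everything else stays "unresolved."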